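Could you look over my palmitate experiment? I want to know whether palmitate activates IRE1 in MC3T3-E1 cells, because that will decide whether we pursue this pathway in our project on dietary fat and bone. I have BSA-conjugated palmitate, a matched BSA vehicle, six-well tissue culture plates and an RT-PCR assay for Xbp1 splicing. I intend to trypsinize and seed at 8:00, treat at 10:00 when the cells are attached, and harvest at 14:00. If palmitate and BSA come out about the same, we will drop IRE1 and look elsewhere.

On that schedule, a small difference could lead you to drop IRE1 wrongly, because even your BSA wells will not be at rest. Routine passaging causes substantial Xbp1 splicing in MC3T3-E1 cells. It peaks about 6 hours after plating, which is your 14:00 harvest, and returns to baseline by 24 hours. Since the spliced fraction cannot exceed 1, a raised starting level leaves palmitate less room to show an effect.

The BSA control would tell you that the background is there. Subtracting it, however, assumes that the palmitate and passaging responses simply add, and that is not established. Here is what I would do.

1. Seed all wells from one suspension at 10:00 on the day before treatment. Use the same kind of plate throughout, at a density that leaves the cells subconfluent the next day.
2. Trypsinize as you normally do. Dissociation with EDTA alone gives about as much splicing. Keep your usual plates too, since untreated plastic still leaves about half the response.
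3. Wait the full 24 hours, however settled the cells look. Attachment and spreading drive at least part of the splicing, so a well-attached cell need not be a recovered one. I would not substitute an evening seeding, as it isn't established that a shorter overnight wait is enough.
4. At 10:00 the next day, collect untreated wells for your baseline. Add palmitate or matched BSA to the remaining wells.
5. Harvest both groups together at 14:00. They will then have had the same exposure time and the same time since plating.
6. For each sample, calculate spliced Xbp1 divided by spliced plus unspliced Xbp1. Compare palmitate with BSA, and repeat with independent platings on the same schedule.

A consistently higher fraction with palmitate will show that it activates IRE1 under these conditions. Base the decision about your project on this two-day version.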